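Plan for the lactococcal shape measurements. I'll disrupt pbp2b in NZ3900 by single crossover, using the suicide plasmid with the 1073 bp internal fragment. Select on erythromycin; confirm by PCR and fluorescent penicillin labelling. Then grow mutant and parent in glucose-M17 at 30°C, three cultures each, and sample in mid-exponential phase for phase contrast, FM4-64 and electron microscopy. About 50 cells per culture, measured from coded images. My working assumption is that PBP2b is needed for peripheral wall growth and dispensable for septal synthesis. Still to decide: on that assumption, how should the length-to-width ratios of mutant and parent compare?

A single crossover leaves the whole plasmid in the locus, so it could alter downstream transcription, and the isolate could also carry a secondary mutation. To overturn the prediction, either would have to restore elongation without PBP2b or block division enough to lengthen the cells. Neither is a likely default. A reduced supply of wall precursors, for instance, would not replace a missing elongation transpeptidase. Complementation would bear on assigning any unexpected septal defects to PBP2b, but the expected direction of the shape change stands.

Peripheral synthesis lengthens an ovococcus, while septal synthesis builds the new poles. With only the latter working, the mutant should keep dividing but become shorter and rounder, with similar or somewhat greater width.

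The mutant's length-to-width ratio should therefore be lower than the parent's. As rough estimates, I expect 1.0 to 1.2 for the mutant and 1.3 to 1.5 for the ovoid parent. I'll use FM4-64 to identify cell boundaries, compare cells at matching division stages, and treat the three culture means per strain as the replicates.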